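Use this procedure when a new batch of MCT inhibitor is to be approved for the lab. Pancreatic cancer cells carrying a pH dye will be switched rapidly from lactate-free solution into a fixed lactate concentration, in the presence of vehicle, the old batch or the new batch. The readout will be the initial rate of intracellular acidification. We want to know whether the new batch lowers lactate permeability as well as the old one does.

1. Confirm what sets the gradient. Sustained lactate output can conceal partial inhibition, possibly because cells accumulate their own lactate and restore efflux. That behaviour differs between labs and needs checking locally in metabolic experiments. Here you impose the gradient and read the initial rate, so slower uptake does mean lower permeability.

2. Match temperature, solution pH and starting intracellular pH across groups, so that the cells face the same conditions and driving force.

3. Keep each treatment in both solutions and switch quickly. This maintains inhibition and stops solution exchange from limiting the measured rate.

4. Fit the earliest part of the pH fall, because the gradient fades as lactate enters. Multiply the slope's magnitude by intrinsic buffering capacity to obtain influx.

5. Divide each batch's influx by the vehicle value. With equal driving forces, this ratio is the fraction of permeability remaining.

6. Approve the new batch if it reduces influx as much as the old one. No overnight output measurement is needed for this decision.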